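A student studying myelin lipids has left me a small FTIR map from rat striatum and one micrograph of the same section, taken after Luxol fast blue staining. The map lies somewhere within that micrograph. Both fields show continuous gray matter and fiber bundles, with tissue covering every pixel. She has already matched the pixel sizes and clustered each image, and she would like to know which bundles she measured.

Tissue covers every pixel in both fields, and that settles my choice of score. Mutual information can mislead when candidate windows include empty slide, because it accepts tissue lying on glass as agreement. Such searches need a penalty for pairing tissue with background. No such pairing can occur within this micrograph, so the penalty would change nothing. I will compute plain mutual information between the cluster labels at every position where the map fits, take the maximum, and inspect the overlay to confirm that the fiber bundles coincide.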